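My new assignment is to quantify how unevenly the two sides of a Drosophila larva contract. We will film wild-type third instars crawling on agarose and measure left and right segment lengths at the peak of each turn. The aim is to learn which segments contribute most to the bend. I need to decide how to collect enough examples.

Before booking the microscope, I should ask whether the animals will offer this behaviour unaided. With backward crawling they hardly do. It takes up less than 1% of their time and seldom lasts beyond two waves, so anyone who needs a series of backward cycles should tie dental floss around the thorax.

My events are turns, though, and third instars turn about three times a minute on their own. A two-minute film should hold around half a dozen. Each turn supplies its own measurement, so I don't need them to come in a run either. Floss would encourage a behaviour I am not studying and put a constriction near the bend I want to measure.

For each turn I can find the frame of greatest bending, measure each segment along its outer and inner edges, and calculate (outer − inner)/(outer + inner). Averaging within each larva will keep frequent turners from dominating the result. I will film the larvae crawling freely and collect the turns as they come.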